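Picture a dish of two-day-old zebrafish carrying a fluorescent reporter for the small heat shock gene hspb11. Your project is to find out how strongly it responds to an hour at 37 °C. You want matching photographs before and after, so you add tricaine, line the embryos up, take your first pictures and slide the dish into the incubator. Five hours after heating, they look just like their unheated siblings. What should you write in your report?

Write that the experiment needs repeating. Warm embryos move more, and that muscle activity, more than temperature itself, seems to drive this reporter. Anesthetize them for that single hour and you lose the response. So let them wriggle during heating, and save tricaine for the final photograph. Divide mean trunk brightness in heated fish by that in unheated fish. Alongside, run a second pair given tricaine for the hour. Expect a ratio above one without the drug and near one with it. The evidence comes from one line, so this checks yours.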